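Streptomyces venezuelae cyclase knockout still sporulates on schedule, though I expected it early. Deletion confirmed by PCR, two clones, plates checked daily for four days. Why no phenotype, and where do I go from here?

My best bet is that the other cyclases cover for it. S. venezuelae has about ten GGDEF proteins, and only some single deletions noticeably shift development. However, daily checks could easily miss a real phenotype, because the life cycle takes only two to three days on plates.

These are the explanations I'd consider, likeliest first:

- The enzyme contributes little to the relevant c-di-GMP pool. Measure the nucleotide by LC-MS/MS in mutant and parent during vegetative growth and at the onset of sporulation. Similar levels would fit redundancy, though they wouldn't exclude local signaling. Deleting your gene in a cdgB or cdgC mutant may expose its contribution.
- Sporulation is early by only a few hours. Plate equal numbers of spores of the parent and both clones on the same MYM plate, and take coverslip impressions every three to four hours from about 16 to 48 hours. Two sets started 12 hours apart will spare you the nights. Score spore chains by microscopy, since the green pigment comes late.
- The enzyme is absent or inactive under your conditions. Check its expression in published developmental transcriptomes or by RT-qPCR, and try a minimal medium alongside MYM.
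- It isn't a working cyclase. If that assignment comes from annotation alone, check that the GGDEF motif is intact and whether there is also an EAL domain, which could make degradation its main job.

Start with the sequence check and the finer time course on both media, which will take about a week. Include a known early sporulator, such as a cdgC mutant, if you can get one. If a shift appears, complement it with a single integrated copy under its own promoter.

If timing is still normal, overexpress the gene from ermE* alongside a catalytically dead version. A delay with only the active enzyme would justify making double mutants. If neither does anything despite good expression, I'd stop pursuing sporulation timing and test the purified protein for activity.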